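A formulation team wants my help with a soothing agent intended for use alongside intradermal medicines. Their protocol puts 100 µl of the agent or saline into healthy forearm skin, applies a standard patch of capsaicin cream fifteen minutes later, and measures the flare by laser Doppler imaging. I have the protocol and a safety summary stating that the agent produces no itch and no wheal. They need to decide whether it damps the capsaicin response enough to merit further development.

Before I can judge what this agent does to capsaicin, I need to see what injecting it does. The safety summary leaves that open, since the imager picks up dilation that nobody feels and that raises no wheal. Plain saline at this volume lights up some 3 cm², and a seemingly quiet drug such as furosemide, at 1 mg, adds a further 3–4 cm². A background that large could cancel a true benefit and lead the team to drop a useful agent.

The furosemide figure is no prediction for this material. Its support is thin and results elsewhere are mixed, so I will find out directly.

1. I will inject the agent and an equal volume of saline on opposite arms, with no capsaicin, preferably at two strengths. Itch and wheal get their own columns.
2. I will take a baseline scan of about 25 cm², repeat it once a minute for ten minutes after injection, and add scans at the planned capsaicin readout times.
3. I will set a cutoff for each site at two standard deviations above its mean baseline pixel value. Adjoining pixels over the cutoff around the needle mark, multiplied by pixel area, give the flare.
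4. I will follow each volunteer's agent-minus-saline difference over time, look for a larger excess at the higher strength, and size the main study from the scatter of those differences.
5. Only then will I run all four conditions and calculate (agent with capsaicin − saline with capsaicin) − (agent by itself − saline by itself).

A negative value would suggest damping, although overlap between the two flares could also produce one, so the team should see all four areas. If the agent flares unaided, I will ask for a pH-matched vehicle to help separate ingredient from formulation. Injection can also briefly dull pain, so any burning ratings must be compared with an injected control at the same delay.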